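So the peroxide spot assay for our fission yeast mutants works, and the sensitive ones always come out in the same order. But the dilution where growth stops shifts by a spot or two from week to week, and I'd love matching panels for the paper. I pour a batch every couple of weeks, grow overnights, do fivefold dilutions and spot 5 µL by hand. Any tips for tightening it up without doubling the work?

Pour the peroxide plates on the day you spot. Peroxide decays in rich agar, so plates from a fortnightly batch give a different dose depending on their age, which would shift the endpoint while preserving the order. You can still make the medium in bulk: store it in bottles, melt one, cool it to about 50 °C and add peroxide from a refrigerated stock. Use a fixed volume, say 25 mL, and the same drying time.

If it still drifts, these are the next things to fix:

- Match the growth phase, because fission yeast becomes much more peroxide resistant as glucose runs out. Dilute the overnights and give them about two doublings, or inoculate lightly enough to catch them at OD600 0.5 in the morning.
- Adjust all strains to the same OD before diluting, since dense spots protect themselves by breaking down peroxide. If the untreated plate shifts too, suspect this first.
- Photograph after a fixed incubation time, as faint spots catch up.

Hand spotting is fine. For the paper, put the strains you're comparing on one plate with the wild type, and spot the untreated control and two or three doses from the same dilutions. One dose should give you a good panel. With the ranking already reproducible, a representative experiment and a note of the number of repeats is all you need.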